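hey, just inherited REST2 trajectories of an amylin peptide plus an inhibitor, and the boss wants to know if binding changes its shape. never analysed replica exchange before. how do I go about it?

Start by finding the unscaled replica, then compare the peptide's shape there with a separate peptide-only run. REST2 weakens the solute's interactions in the other replicas to speed up sampling, so only the unscaled one directly represents the physical system.

1. Work out what the files contain. The unscaled replica is usually number 0, but confirm that from the topologies or run scripts. GROMACS with PLUMED normally writes one trajectory per scaling level, which is what you want. Demultiplexed files follow one copy through all the levels and need sorting back first.

2. Check the mixing in the logs. Neighbour acceptance of roughly 20% or more is healthy, and each copy should travel up and down the ladder repeatedly.

3. Make the peptide whole across periodic boundaries and drop the initial drift, often the first 10 to 20%. Sudden structural jumps are just exchanges, so don't extract rates or lifetimes.

4. Label frames as bound when any inhibitor heavy atom is within 4.5 Å of the peptide, allowing for periodicity. Try 4 and 6 Å too, to see whether the conclusion holds.

5. Calculate the peptide's Rg distribution, secondary structure per residue and internal contact map, plus inhibitor contacts per residue. MDTraj handles all of these. RMSD tells you little for something as flexible as amylin.

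6. Compare bound frames against a peptide-only run with the same force field, water, salt, disulfide, terminal amidation, box and ladder, and a similar length. Unbound frames can be more expanded than the free peptide even when sampling looks converged, mimicking compaction on binding. This varies by system, so check them against that run too. If there isn't one, set it up. Until then, report how bound and unbound frames differ and leave the inhibitor's effect undetermined.

7. Get error bars from about five long time blocks, and check that both halves of the run agree. If they don't, or one stuck copy supplies most of the bound frames, extend the simulation.

For your boss, show overlaid Rg distributions and helicity per residue with error bars, along with the bound fraction. Add a map of Rg against total helicity for the bound and peptide-only ensembles, since local structure can change and compact helical states can gain population even when mean size stays the same.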